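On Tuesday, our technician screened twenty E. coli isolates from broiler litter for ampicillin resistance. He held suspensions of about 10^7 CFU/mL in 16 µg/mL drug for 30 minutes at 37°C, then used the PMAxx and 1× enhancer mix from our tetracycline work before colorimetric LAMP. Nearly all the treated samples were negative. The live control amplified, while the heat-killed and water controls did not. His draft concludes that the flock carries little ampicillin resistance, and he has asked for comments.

The natural first move is to check the live and killed controls and accept the plate. Neither contained ampicillin, however, and ampicillin followed by enhancer can push resistant E. coli down to the heat-killed signal. These negatives are therefore indeterminate. Tetracycline tends to need enhancer to reveal susceptible cells, but that recipe cannot simply be borrowed.

He should repeat the exposure on known resistant and susceptible strains, with drug-free partners. Each gets divided among no dye, 25 µM PMAxx, and PMAxx with enhancer, followed by ten minutes of darkness and ten of illumination on ice.

From the absorbances, he should calculate (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale. The right condition keeps the exposed resistant strain near the live value and makes the susceptible strain negative. That will probably be dye alone, although few strains have been examined.

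He should then retest the litter isolates, requiring both exposed references to pass on every plate, and verify the calls by broth microdilution.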